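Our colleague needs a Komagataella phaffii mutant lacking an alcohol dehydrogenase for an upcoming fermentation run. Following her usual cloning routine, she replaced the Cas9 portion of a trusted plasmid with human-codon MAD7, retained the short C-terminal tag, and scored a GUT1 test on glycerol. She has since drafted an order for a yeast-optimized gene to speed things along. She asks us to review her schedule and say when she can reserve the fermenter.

The schedule depends most on that retained tag, which her map identifies as the SV40 nuclear localization signal. Its success with Cas9 does not carry over to MAD7, where it can mean screening upward of ten times as many colonies as with the signal from the yeast's own Set7. Her gene order should wait. Host-optimized MAD7 can transform poorly and fail to edit at all. Nuclear overload is an unproven explanation, but she should not count on higher expression or extra signal copies either.

We recommend this order of work.

1. She should rebuild the reading frame so that human-codon MAD7 follows the start codon, with one Set7 signal just before the stop.
2. She should keep her SV40 plasmid for comparison and ideally try both signals on additional coding sequences. Codon choice can shift efficiency severalfold and even reverse which signal is better.
3. Her starting guide cassette should contain the developer's E. coli scaffold with a ribozyme on either side.
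4. Each target needs two or more 21-nucleotide spacers, as insurance against dead guides. Adjacent motifs should open with three thymines, because cytosine-first sites are rarely edited.
5. She should repeat the GUT1 assay with 40–70 randomly chosen colonies per plasmid, counting poor glycerol growers. Low transformant totals should be flagged as possible toxicity.
6. The leading plasmid must then prove itself at other loci, including the dehydrogenase. Its frequency there, p, sets the workload at ln(0.05)/ln(1−p) colonies for a 95% chance of success. For example, 5% would require 59 colonies, whereas 50% would require five.
7. She should verify a frameshift by sequencing, since in-frame changes are common with MAD7.

Her own comparison matters because Set7's lead has not been shown to hold widely. Good GUT1 editing also guarantees little elsewhere, and Cas9 is the safer route if her license and target allow it. She should reserve the fermenter once the frameshift is confirmed.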